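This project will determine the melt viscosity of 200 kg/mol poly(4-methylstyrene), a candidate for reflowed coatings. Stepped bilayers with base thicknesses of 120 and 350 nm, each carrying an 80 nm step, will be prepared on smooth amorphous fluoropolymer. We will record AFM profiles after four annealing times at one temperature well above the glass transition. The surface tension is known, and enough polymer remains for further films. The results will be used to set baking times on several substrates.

The analysis will treat sliding at the substrate as a possibly dominant part of the flow. A no-slip fit could look excellent while returning a viscosity several times too low.

1. Estimate the slip length b. For polystyrene on this coating, 1/b = 1/b_ideal + 1/b*, where b_ideal = aN[1 + (N/Ne)²], b* = aNe/n and N counts monomers per chain. The matched constants are monomer size a = 0.3 nm, entanglement length Ne = 517 and adsorbed chains per chain cross-section n = 0.45. Above roughly 100 kg/mol, b levels off near 300–350 nm. That is far below dewetting values, but tens of nanometres describes only short chains. Because the scale is aNe, hundreds of nanometres is plausible for our polymer too. The constants are established only for polystyrene, so we will borrow them just for scheduling.

2. Calculate the speed-up F ≈ 1 + 3b/h₀, with h₀ equal to the base plus half the step. Taking b = 340 nm gives about 7 at h₀ = 160 nm and 3.6 at 390 nm. Divide the no-slip annealing times by these factors for the first scans.

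3. Anneal identical films on bare silicon alongside the coated samples. Fit them with b = 0 to obtain v, surface tension divided by viscosity. The reported viscosity will come from this fit.

4. Fix v and the measured thicknesses, and fit only b to the fluoropolymer profiles by numerically solving ∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³].

5. Confirm that profiles collapse against x/t^(1/4) and that both thicknesses give the same b. The equation formally assumes b is much smaller than h, so larger values will be reported as approximate. If the collapse fails after the initial transient, consider a strong-slip model.

6. Calibrate each further substrate separately before setting its baking time.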